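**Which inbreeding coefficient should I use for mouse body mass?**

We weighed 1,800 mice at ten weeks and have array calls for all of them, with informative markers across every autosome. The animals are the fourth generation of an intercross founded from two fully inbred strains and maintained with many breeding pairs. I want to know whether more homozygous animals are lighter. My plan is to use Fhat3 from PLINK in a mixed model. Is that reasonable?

**Best answer:** Yes, Fhat3 suits this cross.

It runs into trouble when depression comes from rare recessive alleles that common markers track poorly, as seems true in outbred humans. Chance marker homozygosity then behaves as error, reducing the slope by a factor of about var(F_ROH)/var(Fhat3). There you would choose F_ROH, the genome fraction in homozygous runs exceeding 1.5 Mb.

Your mice, however, descend from just two inbred strains. Apart from new mutations, every segregating allele began at a frequency of one half and should still be common. Homozygosity at an informative marker means both copies came from the same founder strain, so it tracks nearby causal variants well. There is no pool of hidden rare alleles to miss.

Go ahead and remove monomorphic and poorly called markers, run `--ibc` on the autosomes, and regress mass on Fhat3 with sex, batch, litter and relatedness accounted for. Report the slope and its interval without an attenuation correction.

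Evidence on the best estimator varies across populations, so check your own allele frequencies and plot residuals against Fhat3.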